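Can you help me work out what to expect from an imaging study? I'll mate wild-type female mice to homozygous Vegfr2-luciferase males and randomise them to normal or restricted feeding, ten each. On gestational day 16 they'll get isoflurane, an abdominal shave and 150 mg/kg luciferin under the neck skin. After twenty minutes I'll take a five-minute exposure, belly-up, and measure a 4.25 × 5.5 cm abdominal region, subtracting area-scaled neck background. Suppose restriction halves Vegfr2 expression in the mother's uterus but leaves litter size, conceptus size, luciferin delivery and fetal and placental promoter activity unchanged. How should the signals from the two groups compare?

I'll start with who carries the reporter. The mothers are wild type, and every conceptus inherits one copy from its father. Luciferase can therefore be made in the fetuses, their membranes and the fetally derived placenta, but not in the maternal uterus or decidua. Halving the mother's own Vegfr2 expression has no direct way to change the light.

If I nevertheless got a misleading difference, what would the neck subtraction have missed? One candidate is light from the mother's abdomen itself, since oxidative metabolism and gut contents can glow faintly and both depend on feeding. To matter, that glow would have to be a sizeable fraction of the reporter signal. But spontaneous emission is extremely weak, luciferin gives very little light without luciferase, and there is no excitation lamp to drive chow fluorescence. A whole litter at day 16, building blood vessels and expressing the reporter, should outshine it, probably by orders of magnitude. I would dismiss this, and an image taken before luciferin would readily confirm that.

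The other candidate is the path the light takes out. Restricted mothers may have less fat and a thinner abdominal wall, which would make identical litters look brighter. However, the late-pregnant uterus lies against an already thin, stretched wall in both groups, and the fur is shaved. With litter and conceptus size unchanged, I would expect only a modest effect, far short of twofold and probably within the scatter caused by fetal position.

So I expect the two groups to give about the same background-subtracted signal, with a restricted-to-normal ratio near one. The measurement reports fetal and placental Vegfr2 promoter activity, which you have stipulated is unchanged, as is substrate delivery. To see the halving in the mother's uterus, you would need to measure RNA or protein in that tissue.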